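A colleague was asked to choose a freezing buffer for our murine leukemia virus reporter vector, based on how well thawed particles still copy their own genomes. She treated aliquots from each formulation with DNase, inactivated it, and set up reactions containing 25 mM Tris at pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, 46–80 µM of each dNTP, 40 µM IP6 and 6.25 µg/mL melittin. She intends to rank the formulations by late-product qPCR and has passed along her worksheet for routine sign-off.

The only nucleotides on this worksheet are micromolar dNTPs. In this buffer, melittin-permeabilized particles also need ribonucleotides at millimolar levels to make long DNA efficiently. Even well-preserved samples could read near background, leaving her to choose a formulation from noise.

She should repeat the setup on fresh aliquots with neutralized ATP at 6.7 mM final, keeping everything else, including magnesium, unchanged. CTP at that concentration also serves. After 10 hours at 37 °C, she should column-purify the DNA, measure early, intermediate and late targets, and verify long molecules by endpoint PCR. The formulations can then be ranked by late copies per equal particle input, with a dNTP-free tube defining background for each.

Since freezing damage is her concern, she may be tempted to protect the cores with more IP6. A tenfold increase recovers little synthesis, and GTP and UTP likewise stabilize cores without substituting for ATP.

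This dependence has been established in just one buffer system. Because her formulations carry over into the reaction, each should be run with and without ATP before sign-off.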